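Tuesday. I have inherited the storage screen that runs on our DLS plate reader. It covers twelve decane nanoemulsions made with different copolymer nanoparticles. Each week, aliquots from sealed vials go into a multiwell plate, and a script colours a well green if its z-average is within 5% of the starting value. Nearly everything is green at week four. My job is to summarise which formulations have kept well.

A plate reader still measures every droplet size at once, so green wells could contain coarsened emulsions. I'll export the polydispersities today and flag any clear climb as broadening. For the verdict, I need droplets separated by size. I'll remake the candidates in replicate, run analytical centrifugation on day zero and weekly, and overlay the volume-weighted curves. Width gets my attention first, followed by the mean and any new coarse population, all judged against replicate scatter. Meanwhile, I'm relabelling green as "z-average unchanged, coarsening undetermined".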